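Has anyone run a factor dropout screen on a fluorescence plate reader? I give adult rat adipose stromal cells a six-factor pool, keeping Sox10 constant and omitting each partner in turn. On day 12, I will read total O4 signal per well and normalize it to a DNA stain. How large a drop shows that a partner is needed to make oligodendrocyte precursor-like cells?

Best answer: No cutoff is reliable, because Sox10 sustains O4 and proliferation even when an essential partner is missing. Conversion also takes three to four weeks to appear. Image whole wells at four and six weeks, staining myelin-associated glycoprotein (MAG), which arises early during conversion. Starting cells lack MAG but already show MBP, MOG, CNPase and O1. Threshold on vector-only wells, then compare the percentage of small, branched, MAG-positive cells with the full pool and Sox10 alone. Evidence is limited, so verify that neither vector-only nor Sox10-only wells stain widely.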